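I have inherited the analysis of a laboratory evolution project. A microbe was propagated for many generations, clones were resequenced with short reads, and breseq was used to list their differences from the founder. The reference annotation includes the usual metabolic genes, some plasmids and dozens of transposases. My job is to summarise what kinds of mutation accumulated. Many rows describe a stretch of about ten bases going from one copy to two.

With that many transposases around, I cannot assume these rows are small indels. Many insertion sequences duplicate a few bases on arrival, and the table can show those bases without mentioning the element between them. A missing mobile-element label therefore settles nothing.

First I need this organism's target duplication lengths or, failing that, the sizes that keep appearing at unrelated positions. I will provisionally score matches as element insertions, multiples of three included. Expansions of existing repeats are more likely slippage.

What would change my mind? A read carrying unique flank, both copies together and the other unique flank would show a true tandem duplication. Clipped reads and mates reaching opposite ends of an element would support insertion. For sites that matter, I will compare founder and clone by flanking PCR, allowing several kilobases of extension and looking for a gain of around 0.5–2 kb.

I do not know how often length alone misleads, so my summary will count each site once and say which insertions were verified and which were inferred.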